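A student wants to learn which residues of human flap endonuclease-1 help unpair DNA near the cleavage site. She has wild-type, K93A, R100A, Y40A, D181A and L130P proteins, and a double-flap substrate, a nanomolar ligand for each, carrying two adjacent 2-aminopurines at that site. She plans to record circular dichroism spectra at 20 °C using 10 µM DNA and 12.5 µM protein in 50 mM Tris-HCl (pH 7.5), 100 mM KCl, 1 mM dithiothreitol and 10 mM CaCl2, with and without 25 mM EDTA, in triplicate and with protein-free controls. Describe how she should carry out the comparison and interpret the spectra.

Two adjacent, stacked 2-aminopurines couple to give a positive CD band near 325 nm, where protein and ordinary bases contribute very little. The band weakens or changes shape when their stacking is disturbed. Calcium occupies the active-site metal positions without supporting appreciable cleavage, and excess EDTA removes it, so the two conditions separate metal-dependent distortion from the effect of binding alone.

Could a mutant appear unable to unpair DNA simply because much of the DNA is free? That would require a dissociation constant in the micromolar range. With 12.5 µM protein and 10 µM DNA, a constant of 10 nM leaves over 99% of the DNA bound, and even 100 nM leaves about 97% bound. All six proteins bind with nanomolar affinity, so the spectra essentially report on complexes.

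She should equilibrate each sample at 20 °C, keeping the pH matched with and without EDTA, and scan from about 300 to 380 nm. After subtracting buffer baselines and normalising to 2-aminopurine concentration, she should compare the triplicate means and spread near 325 nm. The protein-free controls show how much calcium alters the DNA by itself. For wild type, she should expect a markedly weaker band in calcium than in EDTA, consistent with unpairing, although the signal strictly reports stacking.

**She should then compare each mutant's calcium-minus-EDTA difference with that of wild type.** A similar change means that the side chain is dispensable for this rearrangement, even if it is needed for cleavage. A reduced or absent change means that the mutant binds the DNA but fails to rearrange it normally, implicating that residue in unpairing or positioning the bases. For D181A, such a defect would point to metal coordination, and for L130P, to the need for an intact helical cap.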